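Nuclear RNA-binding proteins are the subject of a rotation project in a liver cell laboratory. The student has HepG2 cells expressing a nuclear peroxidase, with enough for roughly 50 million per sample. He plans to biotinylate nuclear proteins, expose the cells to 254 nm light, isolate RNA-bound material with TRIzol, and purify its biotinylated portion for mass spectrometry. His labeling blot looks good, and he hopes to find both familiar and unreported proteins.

The usual approach, UV at 400 mJ/cm², recovers little protein, leaving even less after a second purification.

**Question 1. Which change would help him most, and why?**

He should crosslink with mild formaldehyde, which yields much more protein while keeping recovery RNase-dependent and abundant non-binders out. UV probably attaches only a minority of bound proteins. Even excellent RNA recovery would not reveal this, because a handful of links can pull a transcript into the interphase.

**Question 2. How should he prepare the samples?**

He biotinylates before fixation to preserve spatial specificity. He then applies 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. Each sample receives 1 mL TRIzol and 200 µL chloroform and is centrifuged. He retains the interphase and extracts it twice more.

Next he precipitates with methanol and dissolves the pellet in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS. After 20 minutes at 95 °C, he cools it, adds 2 µg RNase A/T1 for two hours at 37 °C, and adds 2 µg more overnight. A final separation releases proteins into the organic phase, from which he precipitates them for streptavidin purification.

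**Question 3. How can he trust the resulting list?**

Selectivity has been checked only for a few proteins in HEK293T cells, so he first compares equal fractions of fixed, irradiated, uncrosslinked and no-RNase material. This measures his gain and should show RNase-dependent hnRNP C and SRSF1, with histone H3 and actin excluded.

He discards glycoproteins, which collect at the interphase independently of RNA, and sets thresholds where the true-positive rate most exceeds the false-positive rate on reference lists. He filters leniently against uncrosslinked samples, which can contain genuine proteins with RNA recognition motifs. Finally, he tests key discoveries with UV, since formaldehyde also retains indirect partners.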